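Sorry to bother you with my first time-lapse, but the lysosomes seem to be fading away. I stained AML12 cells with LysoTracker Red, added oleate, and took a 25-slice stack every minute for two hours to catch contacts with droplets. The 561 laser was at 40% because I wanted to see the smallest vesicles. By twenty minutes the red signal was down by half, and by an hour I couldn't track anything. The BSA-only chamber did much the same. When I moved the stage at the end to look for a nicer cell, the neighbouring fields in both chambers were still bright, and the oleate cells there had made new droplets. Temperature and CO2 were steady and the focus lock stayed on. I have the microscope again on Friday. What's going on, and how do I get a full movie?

This is almost certainly photobleaching, which is very common in a first movie. The bright neighbouring fields show that the loss depends on illumination, and the BSA chamber rules out oleate. Your field received 3,000 exposures at fairly high power. Light damage may also have made the lysosomes lose their acidity and release dye, but both problems call for less light.

For Friday, I'd do the following:

1. Start the 561 laser at 2 to 5%, with 50 to 100 ms exposures if you use a camera. Recover signal with gain or 2 by 2 binning, and accept grainy images as long as you can detect the vesicles.

2. Take five to seven slices about 0.7 microns apart, covering the droplets.

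3. Match the timing to your question. A stack every two minutes gives a two-hour overview of contact frequency. Lysosomes move too fast to track at that interval, so measure contact duration with single-plane bursts, one frame every one to two seconds for two minutes, in fresh fields.

4. Use about 50 nM LysoTracker for 30 minutes, and find cells in transmitted light. Extra dye can increase light damage. Keep any droplet channel dim too.

5. Test before adding oleate by running the whole movie's exposures back to back on a spare field. Aim for less than 15 to 20% signal loss, and cut power or slices if you exceed that.

At the end, compare your cell with unimaged neighbours again. Dim lysosomes that still move suggest simple bleaching, whereas stalled or swollen lysosomes, blebbing, or fewer new droplets indicate damage. Software bleach correction can't undo that, so I wouldn't measure contacts from the first movie.

As a backup, load a spare chamber with about 50 to 100 µg/mL Alexa Fluor 647 dextran (10 kDa) on Thursday night, then chase in fresh medium for three to four hours on Friday. It uses gentler far-red light and doesn't depend on acidity to stay in lysosomes.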